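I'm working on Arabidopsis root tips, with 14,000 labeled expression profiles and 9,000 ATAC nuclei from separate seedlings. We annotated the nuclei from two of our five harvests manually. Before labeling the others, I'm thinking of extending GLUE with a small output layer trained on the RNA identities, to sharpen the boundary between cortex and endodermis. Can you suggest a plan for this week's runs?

Run unmodified GLUE first, then assign each nucleus the commonest identity among its 30 nearest RNA cells. Expect your extra layer to reduce ATAC accuracy, even for cortex and endodermis, however sharp their RNA boundary becomes.

That expectation comes from mammalian tissues, so check it in roots. Add λ × RNA cross-entropy to the loss, keeping seeds and voting unchanged. Tune λ on one annotated harvest and score mean per-type ATAC recall on the other. Discard the layer unless it beats λ = 0 by more than repeated runs vary.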